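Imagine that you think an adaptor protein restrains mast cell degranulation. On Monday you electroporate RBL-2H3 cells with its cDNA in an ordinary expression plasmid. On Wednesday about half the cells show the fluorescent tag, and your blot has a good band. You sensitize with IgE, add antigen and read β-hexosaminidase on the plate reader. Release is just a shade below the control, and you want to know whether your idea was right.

Most people would first run more wells. That gives you a more precise estimate of a diluted effect, because half your cells lack the construct and go on secreting as usual.

Look instead at the plasmid map. If it has a mammalian neomycin-resistance cassette, you can remove many of those bystanders by Wednesday. We associate G418 with a week or more of selection, yet in these electroporated cells one day can take you from half positive to nearly nine tenths. A faint effect can then become plain.

So on Monday, electroporate at least twice as many cells. On Tuesday, after 24 hours of recovery, add G418 at 0.6 mg/ml. Treat the resistant empty-vector control too, so that drug exposure is equal. Twenty-four hours later, wash, count, replate equal numbers of survivors and sensitize them. Check that the controls still respond to antigen and leak little without it.

We don't know why this works so quickly, and the support comes from a single laboratory. Try it first with EGFP and a flow cytometer, especially if you change the cell line or delivery method.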